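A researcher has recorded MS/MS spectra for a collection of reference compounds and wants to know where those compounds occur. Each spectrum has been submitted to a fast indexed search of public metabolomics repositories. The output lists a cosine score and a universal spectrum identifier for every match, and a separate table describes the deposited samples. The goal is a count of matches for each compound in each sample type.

Recompute every hit's cosine from its original spectrum before counting anything. The need follows from how the hits were produced.

A deposited scan contains fragments of whatever was isolated, plus noise. An indexed search compares simplified versions of these scans. With a and b as consistently scaled query and hit intensities,

cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²).

Only paired peaks enter the numerator, but all peaks enter the denominator. Dropping an unpaired peak therefore raises the score. This probably explains why compounds sharing a few strong fragments can pass the search yet disagree in full. Counts can be inflated as much as tenfold or so, and viewing a few mirror plots leaves that excess in place. The procedure follows:

1. Retrieve each original scan by its identifier, setting aside any that are unavailable.
2. Pair the unfiltered peaks one-to-one, within 0.02 Da for high-resolution data, and apply the formula.
3. Retain scores above 0.7 with at least three matched ions. Tune these cutoffs on borderline mirror plots, and review two-ion spectra manually.
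4. Record the surviving fraction per query. Inflation depends on the spectrum, so one correction factor will not work.
5. Search your references against established libraries at the same thresholds, ignoring putative entries. Classify matches as the same compound, an equivalent ion, an isomer or a different structure. The fraction of retained hits whose query matches either of the last two is a lower bound on ambiguity, and is not a false discovery rate.
6. Join the metadata and count, stating whether the unit is spectra or samples. Compare patterns before and after rescoring, and check whether they follow instrument type.

If recomputing a random subset shows that your tool already scores raw spectra, skip the rescoring. Noisy or mixed scans of real compounds can fail, so no match does not mean absence. Survivors remain putative until confirmed against standards under identical conditions.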